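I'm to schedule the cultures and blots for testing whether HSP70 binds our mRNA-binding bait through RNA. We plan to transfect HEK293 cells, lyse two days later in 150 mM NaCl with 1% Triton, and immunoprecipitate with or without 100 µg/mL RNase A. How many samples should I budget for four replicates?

Eight, if the enzyme can get at RNA lying within a mass of protein. But enclosed material often escapes a treatment, and then escapes it in every replicate. Briefly ground kidney stones can culture negative, probably because microbes stay locked in the coarse pieces. There the trouble is getting out, and here it would be getting in.

My coarse piece is the mRNA-protein particle. If it shelters its RNA, four concordant blots could persuade me that a bridged HSP70 is RNA-independent.

Even this much RNase can fail at 150 mM NaCl and work at higher salt, which probably loosens the particles. So I'll split each lysate six ways, incubating at 150, 450 and 600 mM, each with and without enzyme. The untreated tubes will reveal what salt alone removes. At each concentration I'll divide HSP70 per bait with RNase by the same ratio without it. I need to budget for 24 immunoprecipitations and, at 900 µL per tube, 5.4 mL of lysate per replicate.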